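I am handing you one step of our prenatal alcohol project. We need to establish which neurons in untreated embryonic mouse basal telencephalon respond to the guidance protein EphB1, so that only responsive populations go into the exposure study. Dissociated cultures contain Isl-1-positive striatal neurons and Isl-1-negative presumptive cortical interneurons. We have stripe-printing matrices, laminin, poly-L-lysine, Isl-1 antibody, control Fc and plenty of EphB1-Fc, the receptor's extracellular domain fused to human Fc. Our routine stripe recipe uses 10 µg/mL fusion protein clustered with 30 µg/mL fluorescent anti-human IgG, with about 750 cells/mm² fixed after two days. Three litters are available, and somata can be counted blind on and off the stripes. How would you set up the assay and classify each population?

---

The easy course is to print the routine stripes and call any evenly distributed population unresponsive. Since that call excludes neurons from the project, I need to know whether a responsive cell could give an even count.

Could the reagent be wrong? EphB1-Fc engages ephrin-B ligands on the neurons, and clustering supports this reverse signalling, so it suits the question. Could the antibody or printing itself steer cells? Matched Fc stripes would reveal that.

What nobody has measured is whether 10 µg/mL deposits enough active EphB1. A recipe that works for other fusions need not transfer, because adsorption and signalling thresholds differ. Fluorescent stripes would only show that the antibody stuck. Even a clear response in one population would not establish that the dose suffices for the other. With plenty of protein, I have no reason to accept that risk.

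I am also assuming that responding means choosing a lane. Striatal neurons settle in the basal telencephalon while cortical interneurons travel onward, so the same cue might halt one and repel the other. Arrest could trap wandering cells on stripes, but if they barely move after plating, or stay arrested after brief contact, the final count could remain even. I cannot dismiss that from fixed somata.

I would therefore print EphB1-Fc at 10 and 50 µg/mL, the latter being my estimate of a strong dose, keeping the threefold antibody ratio and matching Fc controls to each. I would coat with laminin and poly-L-lysine, retain the usual density and two days, and split every litter across all conditions. Before fixation, I would photograph marked fields repeatedly to measure movement, then match those cells to their Isl-1 staining. Blind counts would be compared with stripe area and Fc controls, with litters as replicates.

Consistent depletion at either dose means avoidance, while enrichment means attraction, adhesion or trapping. Reduced movement on EphB1 also counts as responding. I would exclude a population, provisionally with only three litters, only if both its distribution and movement match controls even at the higher dose.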